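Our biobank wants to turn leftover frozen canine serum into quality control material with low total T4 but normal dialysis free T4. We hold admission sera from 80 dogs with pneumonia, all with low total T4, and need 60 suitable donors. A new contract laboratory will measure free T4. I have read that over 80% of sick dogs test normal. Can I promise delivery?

Do not promise yet, because you might get barely over 30 suitable sera or nearly all 80. The percentage you read is raised by dogs with normal total T4. For dogs like yours, findings disagree without a known cause, and the yield may change greatly when kit, laboratory and storage differ.

Request the contractor's figures for sick euthyroid dogs with low total T4, then check them by piloting once-thawed aliquots there. Do not label rejected donors hypothyroid from these sera. That judgement needs a recovery sample, taken two to four weeks after discharge.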